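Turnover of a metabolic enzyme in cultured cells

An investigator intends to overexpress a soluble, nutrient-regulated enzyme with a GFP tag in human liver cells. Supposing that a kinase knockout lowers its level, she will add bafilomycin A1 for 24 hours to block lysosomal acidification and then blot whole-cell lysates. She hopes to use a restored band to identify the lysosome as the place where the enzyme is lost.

The enzyme is soluble, and nothing in this design shows it entering a lysosome. Disabling a degradative compartment can raise a protein located elsewhere. In budding yeast lacking the phosphatase Sit4, loss of the protease Pep4 from the vacuole, the yeast lysosome, strongly increases overexpressed Aly2-GFP. That adaptor accumulates in the cytoplasm, with no vacuolar GFP buildup.

Whether long lysosome inhibition does likewise in animal cells is an open question. If it does, the investigator would see her restored band and name a site without evidence of delivery.

She should image individual parental and knockout cells, each with and without inhibitor, alongside a lysosomal marker such as LAMP1 that does not depend on acidity. Acid dims GFP, so dark lysosomes in untreated cells tell her little. If the fusion appears inside lysosomes, she should next seek breakdown that depends on lysosomal activity. If the added signal is cytoplasmic, she should measure mRNA and protein decay before describing it as stabilized.

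Until she has both entry and breakdown, she should report only that bafilomycin increases the enzyme's abundance.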